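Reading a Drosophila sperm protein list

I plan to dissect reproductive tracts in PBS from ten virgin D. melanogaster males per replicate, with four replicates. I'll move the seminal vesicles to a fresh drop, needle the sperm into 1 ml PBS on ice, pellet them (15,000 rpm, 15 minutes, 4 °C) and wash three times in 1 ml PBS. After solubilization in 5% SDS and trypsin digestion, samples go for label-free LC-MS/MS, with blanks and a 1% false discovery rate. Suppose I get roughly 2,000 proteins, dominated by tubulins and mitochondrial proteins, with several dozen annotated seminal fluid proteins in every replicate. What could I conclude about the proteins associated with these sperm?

Let's start with what dominates the list. Fly sperm are mostly a very long axoneme alongside mitochondrial derivatives, so tubulins and mitochondrial proteins are what we expect. The interesting part is the seminal fluid proteins, since many are thought to meet sperm only at ejaculation.

Could they have stuck ionically during preparation? We would need substantial exposure to leaked accessory gland contents, followed by binding that survives washing. But the sperm stay enclosed in the vesicles during dissection, and we move those to a fresh drop before opening them. Any carryover is then diluted into 1 ml, and physiological salt discourages weak electrostatic binding. A few tenacious proteins could persist, but this is an unlikely explanation for dozens in every replicate.

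Could we simply be pelleting leftover fluid or tissue? If we leave roughly 20 microliters each time, three washes dilute soluble material about 100,000-fold. Tissue fragments would pellet, but needling sperm out leaves most of the wall behind, so we would expect mainly scattered, low-abundance contaminants.

We can reasonably conclude that we have a sperm proteome that includes a reproducible set of annotated seminal fluid proteins, most likely associated with sperm already in the seminal vesicle, before mating. That is plausible because the annotation does not mean exclusive production in the accessory glands. The list does not establish their source, location or function, and a high-salt wash would be a useful follow-up if we wanted to know how tightly particular ones bind.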